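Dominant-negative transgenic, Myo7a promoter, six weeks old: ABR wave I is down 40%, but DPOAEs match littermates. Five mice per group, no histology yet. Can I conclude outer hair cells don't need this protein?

No. Your transgene may barely be expressed in outer hair cells. The standard Myo7a promoter follows only the canonical isoform, so it is strong in inner hair cells, weak in apical outer hair cells and essentially off in basal ones. That alone could explain your result. Even where expressed, a dominant negative may leave plenty of functional protein, and a paralogue could compensate.

First, stain whole mounts for the transgene product and endogenous protein, comparing inner and outer hair cells in each turn with identical settings. Include CtBP2 and GluA2, since reduced wave I with normal DPOAEs points toward inner hair cells, their synapses or the nerve.

Five per group can miss a modest deficit, so compare DPOAE thresholds and growth functions at frequencies where outer hair cells express the transgene, and retest at three to six months. Testing necessity properly takes a conditional knockout, for example with Prestin-CreERT2. For now, report that outer hair cell function was not detectably affected, with expression there unconfirmed.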